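Dear student,

A neurophysiologist would assume that a nitric oxide donor which excites isolated snail neurons will also excite them in their ganglion. It can do almost nothing, because the tissue makes its own nitric oxide, probably enough to saturate the response. Block that production and the donor works again. Any input can seem feeble in a system that already has it.

Now to your plan.

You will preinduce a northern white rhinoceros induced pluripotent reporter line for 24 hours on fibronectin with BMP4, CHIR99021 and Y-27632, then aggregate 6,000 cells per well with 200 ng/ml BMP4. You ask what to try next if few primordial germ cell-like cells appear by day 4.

You too are giving a signal to cells that have met it already, which may leave a second helping little to do. Your preinduction probably stands in for the ganglion, so raising the dose could waste weeks.

The snail cannot tell you the rest: after BMP4 and a WNT agonist, further BMP4 can actually suppress induction, although the evidence comes from just one line. Leave the preinduction intact, since specification still depends on BMP, and try 0, 10, 50 and 200 ng/ml in the aggregates. Set gates on undifferentiated and reporter-free cells. Replicate zero fully, as a possible winner and never as your negative control, and choose by both the percentage and the number of positive cells.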